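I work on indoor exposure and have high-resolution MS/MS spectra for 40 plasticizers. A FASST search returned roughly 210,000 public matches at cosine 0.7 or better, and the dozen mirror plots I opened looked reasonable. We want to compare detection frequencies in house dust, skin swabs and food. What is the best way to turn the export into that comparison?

Recalculate all 210,000 scores from the original spectra before counting anything. FASST compares simplified spectra, and many plasticizers share a few intense fragments, so a hit can score well while its other peaks disagree. Most of your matches could disappear, and a dozen plots cannot tell you which.

Download each scan through its universal spectrum identifier, leaving out failed retrievals. Match the unfiltered peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) on identically scaled intensities, including unmatched peaks in the denominator. Start by accepting scores above 0.7 with three or more matched ions, and review sparse or borderline spectra yourself. Note the loss for each plasticizer, since uneven losses could change your ranking.

Also search your references against established libraries, and report the share of accepted hits whose query matches an isomer or different structure as a minimum ambiguity.

Then calculate per-sample frequencies for dust, skin and food, checking for instrument effects. Treat detections as putative until confirmed with standards, and do not read nondetections as absence.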